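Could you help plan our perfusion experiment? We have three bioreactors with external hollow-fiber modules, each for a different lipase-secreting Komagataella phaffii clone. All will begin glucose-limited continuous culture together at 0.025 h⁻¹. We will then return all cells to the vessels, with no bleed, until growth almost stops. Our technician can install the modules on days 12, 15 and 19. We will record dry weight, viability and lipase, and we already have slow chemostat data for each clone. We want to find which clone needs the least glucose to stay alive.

Your installation dates give the clones 7.2, 9.0 and 11.4 chemostat volume changes before retention begins. Glucose-limited perfusion without a bleed is a retentostat, wherever the filter sits, and the time spent waiting can change how cells adapt to it.

In recombinant K. phaffii at this rate, waiting about a week longer can almost double maintenance while reducing viability and biomass yield. Your last clone could lose because of its place in the queue. Steady readings do not exclude this, and neither does the small number of added generations. I would proceed as follows.

First, keep the installation dates but start the second clone three days later and the third seven days later. Each then switches after about seven volume changes, once you have confirmed steady state. Write both an earliest and a latest switch time into the protocol. If a module will be late, postpone inoculation.

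Second, follow viability throughout perfusion and include death in the biomass balance, since the loop also returns dead cells.

Third, fit maintenance, mS, to each vessel's biomass accumulation using qS = μ/YXS + mS + qP/YPS. Express glucose uptake, qS, and lipase production, qP, per viable biomass. The growth rate is μ, and YXS and YPS are the maximum biomass and product yields.

Fourth, build a prediction from each clone's chemostat data. Regress qS − qP/YPS on μ across moving sets of three dilution rates and use the stable parameters. When production and death are negligible, viable biomass tends toward D × CS/mS, where D is perfusion rate and CS is feed glucose concentration. Investigate any shortfall by checking chemostat duration, fiber leaks and the feed.

Finally, keep any delayed run separate in the analysis. The evidence comes from a single producing strain and establishes no mechanism or cutoff. To learn what delay is tolerable, replicate one clone at two or more durations.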